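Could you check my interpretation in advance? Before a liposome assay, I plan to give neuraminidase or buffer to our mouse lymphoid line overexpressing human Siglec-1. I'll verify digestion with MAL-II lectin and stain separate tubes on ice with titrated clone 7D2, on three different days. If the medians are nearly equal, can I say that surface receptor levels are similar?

You're inferring amount from one epitope while altering nearby sugars, and changes in exposure can distort such comparisons. An antibody against an internal stretch of the protein α2δ1, for instance, misses some pools of it, possibly because sugars intervene.

For that to mislead you, your antibody must be sensitive to the covering. Clone 7-239 is: the cell's sialic acids hide Siglec-1 from it despite its nanomolar binding, so neuraminidase brightens staining without implying more receptor. But yours is 7D2, which also blocks ligand binding yet responds only slightly to unmasking in this system. It suits an approximate abundance comparison. Run the experiment as written, and report matching medians as similar surface levels.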